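A system described as switched off may stay active enough to mislead anyone who treats it as zero. Fly geneticists use a repressor to keep all but selected cells dark. With one common eye driver, the larval optic nerve glows regardless, and can pass for a selected cell's axon growing too far. Nobody knows why, but evidently silence in one cell type doesn't guarantee silence in another.

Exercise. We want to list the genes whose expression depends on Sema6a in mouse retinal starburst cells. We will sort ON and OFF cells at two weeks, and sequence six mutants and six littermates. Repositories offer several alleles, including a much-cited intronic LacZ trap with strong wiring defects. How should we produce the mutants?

Solution. The mutant will define zero, and any activity that it retains can make dependent processes look independent. The trap corresponds to the repressor, and its wiring defects to the successfully darkened cells, though the mechanisms needn't match. Splicing around the cassette probably preserves some function, since this trap spares juvenile OFF arbors that a deletion shrinks. The OFF gene list could likewise come out falsely short.

Use a germline deletion. Cross males carrying an early-disrupting floxed allele to Sox2-Cre females, backcross to remove Cre, and intercross heterozygotes. Confirm protein loss by western blot. If OFF cells change little and stain negative for Sema6a, check expression across development with a tagged allele before saying that they lack it.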